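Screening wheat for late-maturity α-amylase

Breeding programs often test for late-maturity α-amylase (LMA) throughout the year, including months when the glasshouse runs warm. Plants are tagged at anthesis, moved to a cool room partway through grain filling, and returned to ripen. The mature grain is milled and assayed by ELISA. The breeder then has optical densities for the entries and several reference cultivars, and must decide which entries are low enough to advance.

Base the cutoff on at least two cultivars that normally stay low after shock, such as Hartog and Janz, and verify them in every run. The traditional tall standards, Halberd, Maringa and Chinese Spring, earned their reputation without a shock. Their resistance at LMA-1 on chromosome 7B can give way after summer chilling, which raises the cutoff and lets susceptible entries pass.

Grow replicated controls with and without shock, including susceptible tall and semi-dwarf lines. Accept the run only if the chosen negatives remain near their unshocked values and the shocked susceptibles read clearly higher. Then take the mean plus three standard deviations of the shocked negatives' log optical densities, a convention that needs local validation. Retest tall entries that fail narrowly.

Although warmth alone suppresses LMA in gibberellin-insensitive semi-dwarfs, warmth followed by shock can amplify it and reorder lines. Before discarding an entry that fails only in summer, retest it unshocked with 22–23°C days and 15°C nights. Results differ among laboratories, so use your paired controls to measure the effect at your site.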